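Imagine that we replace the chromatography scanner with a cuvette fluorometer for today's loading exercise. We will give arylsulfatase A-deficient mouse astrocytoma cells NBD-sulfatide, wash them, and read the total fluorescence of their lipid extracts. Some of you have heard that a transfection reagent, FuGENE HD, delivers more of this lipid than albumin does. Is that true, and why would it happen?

Yes, it is true. These cells end up with three to four times as much associated label, and changing the instrument does not change what they carry. The recipe for a 35 mm dish is 5 nmol of lipid in 1.5 µL methanol, mixed with 1.5 µL FuGENE HD.

As for why, sulfatide is negatively charged, and it may join the reagent in complexes whose net positive charge draws them to the cell surface. Alternatively, the reagent may disperse the lipid through hydrophobic interactions, with charge playing no part. You cannot substitute just any cationic reagent, since Lipofectamine 2000, TurboFect and ExGen 500 all deliver less to these cells.

Now consider what your fluorometer counts. It sums intact lipid, products, and any label that might be clinging to the outside. Turnover requires separating the products, and in human fibroblasts those are much more evident in the chase medium. So load with FuGENE HD today, report the reading as cell-associated label, and chromatograph both medium and cells when you want breakdown.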